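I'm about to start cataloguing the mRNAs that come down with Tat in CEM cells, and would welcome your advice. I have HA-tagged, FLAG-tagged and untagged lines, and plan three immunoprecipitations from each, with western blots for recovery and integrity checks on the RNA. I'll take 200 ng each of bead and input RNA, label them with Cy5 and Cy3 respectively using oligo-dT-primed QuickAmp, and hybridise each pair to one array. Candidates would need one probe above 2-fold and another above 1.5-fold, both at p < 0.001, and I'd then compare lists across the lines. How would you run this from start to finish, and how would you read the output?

Because bead RNA always carries Cy5, sequence-dependent dye bias could make some transcripts look enriched. It would need to approach twofold to create a candidate alone, which is unusual after intensity-dependent normalisation. More importantly, the untagged samples have the same dye orientation, so the bias would appear there too and drop out in the comparison. A dye swap is unnecessary.

RNAs that stick to beads or antibody are a larger source of enrichment, but the untagged line and two different tags address this. The comparison should use actual ratios, since a transcript that narrowly misses the cutoff in the control is not thereby specific to Tat.

In practice, grow the lines to matched densities, lyse them cold with RNase and protease inhibitors, and reserve input from each lysate. Perform the three immunoprecipitations per line with identical washes, exposing untagged lysate to each antibody resin. Confirm Tat recovery by western blot, then extract the RNA, treat it with DNase, and check integrity and yield. Control beads may yield less than 200 ng, in which case scale up those preparations. Label, check dye incorporation, hybridise each bead sample against its own input, and normalise the log ratios. Apply the two-probe rule, then retain transcripts that are enriched with both tags and clearly exceed their untagged ratios.

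The plan should deliver a credible catalogue of polyadenylated RNAs that preferentially come down with Tat. With equal RNA masses loaded, each ratio expresses enrichment relative to input rather than the fraction bound. Transcripts shared by both tags are the strongest candidates, those seen with one tag are provisional, and those equally enriched in the untagged line are background. Confirm a selection by RT-qPCR on fresh pull-downs, and use crosslinking if the later aim is to show direct binding in intact cells.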